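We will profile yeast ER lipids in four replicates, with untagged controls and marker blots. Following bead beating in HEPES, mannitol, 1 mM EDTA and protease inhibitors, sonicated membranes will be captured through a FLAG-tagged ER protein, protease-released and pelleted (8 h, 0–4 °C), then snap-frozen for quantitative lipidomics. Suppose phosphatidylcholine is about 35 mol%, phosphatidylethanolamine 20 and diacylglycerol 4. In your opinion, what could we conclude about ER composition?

Eight hours is a long time for membranes to sit with their own lipid enzymes, which protease inhibitors do not stop. To alter this profile, though, those enzymes would have to convert a sizeable share of the bulk lipid. At 0–4 °C they run several-fold to roughly tenfold more slowly. Lysis and washing remove the ATP, CTP, acyl-CoA and methyl donor needed for synthesis and reacylation, while EDTA suppresses metal-dependent enzymes, including Pah1, the main route from phosphatidate to diacylglycerol. Some hydrolysis remains possible, but 4 mol% diacylglycerol is ordinary for yeast membranes and does not suggest substantial breakdown. The isolation time should not change the interpretation.

With clean marker blots, little lipid in the untagged controls and agreement among replicates, you can take these values as a good estimate of ER composition under your growth conditions. Phosphatidylcholine makes up about a third of the measured lipid and phosphatidylethanolamine a fifth, a ratio near 1.75, with diacylglycerol a minor component. Report each as mol% of quantified lipids with its replicate spread.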